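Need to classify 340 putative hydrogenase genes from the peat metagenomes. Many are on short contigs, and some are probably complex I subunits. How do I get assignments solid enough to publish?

Base each assignment on phylogenetic placement, supported by metal-binding motifs and gene neighborhood, and leave fragments unresolved when the evidence runs out. HydDB is a good first pass, but it can assign a class to proteins that aren't hydrogenases.

- Call genes with Prodigal in metagenomic mode and record which are partial. Use HMMER or InterProScan to separate NiFe large subunits, FeFe catalytic subunits and accessory proteins. Keep complex I hits for now, since real group 4 hydrogenases match the same profiles.
- Align NiFe candidates and inspect the two nickel-binding cysteine pairs, one near each terminus. NuoD lacks these, as do the Ehr relatives of group 4. Score a truncated end as unknown.
- Build separate NiFe and FeFe trees from near-complete sequences and HydDB references, using MAFFT and IQ-TREE with model selection and 1,000 ultrafast bootstraps. Include NuoD, fused NuoCD and Ehr in the first and Narf-like proteins in the second, so false positives have somewhere to land.
- Place fragments on those fixed trees with EPA-ng and summarize with gappa.
- Check neighboring genes where possible. A maturation protease or hyp genes support a NiFe hydrogenase, while a full nuo operon indicates complex I. NuoE and NuoF homologs alone settle nothing, because many hydrogenases have them.

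I'd call an assignment confident when the gene is near-complete, has the expected motifs and falls in a clade with at least 95% support. Call fragments probable when their summed placement weight within one subgroup reaches 0.9 and nothing conflicts. To justify a length cutoff, trim held-out references, including NuoD, to your fragment lengths and measure how often they are misclassified.

For important unresolved genes, try reassembly from recruited reads, or report only the broad group. Publish the alignments, trees and per-gene evidence, and show that your conclusions hold using only the confident set.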